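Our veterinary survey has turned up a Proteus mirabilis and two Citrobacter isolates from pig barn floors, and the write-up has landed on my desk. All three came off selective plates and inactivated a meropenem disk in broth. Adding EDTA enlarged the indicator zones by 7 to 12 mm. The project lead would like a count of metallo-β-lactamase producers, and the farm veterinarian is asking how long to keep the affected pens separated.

I cannot count three yet. With such a dense suspension, an ordinary chromosomal serine enzyme may use up the meropenem, and EDTA may reverse that by harming susceptible cells. SED-1 in Citrobacter sedlakii is a suspected cause, though the evidence is too sparse to give an error rate.

My first requests are carbapenem MICs, ceftazidime-avibactam MICs and carbapenemase PCR. Any resistant isolate with a matching metalloenzyme gene goes into the count.

The tempting shortcut is to cross off the rest. That could lose a real producer, because IMP-27 can escape panels that list IMP, and its hosts can be susceptible to ertapenem and ceftazidime-avibactam. Each remaining isolate therefore gets another inactivation test, using an imipenem disk in one tube and an imipenem-relebactam disk in the other. Relebactam blocks class A enzymes, so a recovered zone favors a serine enzyme, and an unchanged zone leaves a metalloenzyme possible. With no validated cutoff, I need a known producer of each class beside them.

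I will sequence whatever remains unclear. Until then, the table says "unconfirmed" and the pens stay separated.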